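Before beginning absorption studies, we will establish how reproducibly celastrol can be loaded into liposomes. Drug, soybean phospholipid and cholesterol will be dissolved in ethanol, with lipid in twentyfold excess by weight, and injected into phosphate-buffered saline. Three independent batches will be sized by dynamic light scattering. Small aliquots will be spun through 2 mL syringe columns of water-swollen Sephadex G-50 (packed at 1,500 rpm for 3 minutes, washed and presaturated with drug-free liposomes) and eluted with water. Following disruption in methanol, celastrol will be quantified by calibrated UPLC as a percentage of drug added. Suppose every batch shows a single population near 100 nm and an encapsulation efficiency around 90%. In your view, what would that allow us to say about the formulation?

You could say that the method reproducibly gives liposomes of about 100 nm carrying roughly 90% of the added celastrol, a sound basis for absorption studies.

Eluting saline-filled vesicles with water might raise concern about osmotic leakage, but that chiefly affects drugs dissolved in the aqueous core. Celastrol is lipophilic and sits in the bilayer, where a twentyfold lipid excess gives it ample room, so a brief spin in water should remove little. Sephadex retains dissolved free drug and traps coarse precipitate, while presaturation limits liposome loss. Any such loss would lower the estimate. Agreement across three independent batches supports consistent size and loading at this scale.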